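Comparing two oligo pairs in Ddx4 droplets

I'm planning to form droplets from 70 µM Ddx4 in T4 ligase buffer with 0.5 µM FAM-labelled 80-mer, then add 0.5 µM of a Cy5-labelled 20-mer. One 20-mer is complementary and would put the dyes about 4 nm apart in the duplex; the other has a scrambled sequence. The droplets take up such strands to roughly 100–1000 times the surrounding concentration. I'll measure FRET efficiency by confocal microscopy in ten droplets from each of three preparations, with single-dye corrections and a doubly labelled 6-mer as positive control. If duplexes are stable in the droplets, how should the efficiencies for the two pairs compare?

The main thing to check is whether concentrating the strands brings unpaired dyes close enough for FRET. Taking your enrichment at face value gives at most roughly 50–500 µM acceptor, and depletion of the surrounding solution will lower that. With a Förster radius of around 5 nm, randomly distributed acceptors need to reach roughly 2 mM for 50% transfer. Your range gives a few percent up to about 20%, against roughly 70–80% for a pair held at 4 nm. That raises the baseline but shouldn't close the gap.

Incomplete pairing could also narrow the difference, since the 80-mer and 20-mer may partition unequally and unpaired donors dilute the signal. With equimolar inputs, strong uptake and stable duplexes, though, a large share of the donors should be paired.

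You should see clearly higher efficiency with the complementary 20-mer, roughly 0.4–0.8 depending on pairing and dye environment, and a low but possibly nonzero value with the scrambled one, probably below 0.2. The doubly labelled 6-mer should be at least comparably high. Check that directly excited Cy5 intensity is similar for both pairs, so that the scrambled value is a fair proximity baseline, and read the excess as hybridisation.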